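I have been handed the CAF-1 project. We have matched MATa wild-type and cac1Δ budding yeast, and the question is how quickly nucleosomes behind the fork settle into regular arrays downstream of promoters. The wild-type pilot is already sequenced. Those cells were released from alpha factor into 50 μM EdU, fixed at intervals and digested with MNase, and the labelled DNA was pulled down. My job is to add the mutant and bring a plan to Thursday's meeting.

Copying the pilot looks fair, but that EdU dose can activate the checkpoint and severely impede S phase in cac1Δ. I would be comparing healthy replication with stressed replication and blaming the difference on assembly. Later harvests would just collect stressed cells later. Unlabelled, the mutant keeps roughly normal time, so I need a label that leaves DNA chemistry alone. I will use density, and redo the wild type that way too.

1. I will grow both strains at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is uniformly heavy. Deuterium helps short fragments separate.
2. I will arrest with alpha factor for 90 minutes in heavy medium, filter, wash and hold for 60 minutes in light rich medium with alpha factor.
3. After washing, I will release into light medium at 23°C without EdU, fixing about every five minutes from 33 to 60, then at 80, adjusted to our strains.
4. I will digest with MNase, purify the DNA and load it into CsCl at 1.4 g per gram of Tris-EDTA.
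5. The vertical rotor will run at 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5.
6. From about 20 fractions, I will dialyse and sequence the replicated heavy-light and unreplicated heavy-heavy DNA.

Early heavy-light reads must peak at origins and spread similarly in both strains. DNA age is the one-sided distance from isolated origins containing half the reads, divided by about 1.6 kb/min. I will compare promoter-aligned peaks between fractions and confirm spacing with dinucleosome lengths, looking for a temporary widening of roughly 5 bp.

I accept about threefold less enrichment and losing DNA younger than about five minutes. The EdU problem has only been described qualitatively, so I will also check S-phase progression and checkpoint activation with and without it.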